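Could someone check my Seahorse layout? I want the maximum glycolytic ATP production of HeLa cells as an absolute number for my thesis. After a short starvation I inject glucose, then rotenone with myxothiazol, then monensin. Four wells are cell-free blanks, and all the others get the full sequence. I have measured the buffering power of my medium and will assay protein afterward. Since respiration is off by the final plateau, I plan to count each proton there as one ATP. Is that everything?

Give some of those wells only glutamine, and others only pyruvate, keeping starvation, drugs and timing identical. They ought to show no glycolysis, yet after monensin they can read around a sixth of the glucose value. Blanks miss this floor because they contain no cells, and the CO₂ correction is already zero once respiration stops. Earlier readings won't reveal it reliably either, since glutamine wells can sit at zero until the drugs arrive.

For each condition, subtract the blank, divide by that medium's buffering power, convert at one ATP per proton and normalize to protein. With G for glucose and B for each sugar-free condition, report G, B and B/G, calling B an apparent capacity. Its source is unknown and the evidence for its size is narrow, so rely on your own measurement.

Also show G − B within each independent experiment, but only as a sensitivity estimate, because the background may differ with glucose present.

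Since you need an absolute number, measure lactate over the same interval in glucose and glutamine wells. If acid exceeds lactate by about B in the glucose wells, subtraction is supported. If they agree, keep G.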